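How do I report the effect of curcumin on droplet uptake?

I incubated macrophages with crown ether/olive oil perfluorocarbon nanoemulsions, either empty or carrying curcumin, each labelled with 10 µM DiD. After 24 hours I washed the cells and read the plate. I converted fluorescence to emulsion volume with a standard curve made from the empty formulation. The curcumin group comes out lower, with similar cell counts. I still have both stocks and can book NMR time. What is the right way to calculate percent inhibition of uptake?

Best answer: Your standard curve comes from empty droplets, while the treated cells received droplets holding DiD and curcumin together. Curcumin lowers DiD fluorescence in this carrier even though their spectra are far apart. Expect your curve to underestimate the loaded emulsion, so some or all of the apparent inhibition could be dimming. Evidence on the size of the loss is slight, so measure it before reporting anything.

1. Use loaded and empty emulsions with the same oil, cosolvent and processing. Make a DiR pair as well, since curcumin leaves that dye essentially unaffected.

2. Resuspend and read triplicates at fixed gain, neat and in twofold water dilutions down to 1:16. The settings are 644/665 nm for DiD and 750/780 nm for DiR.

3. Work out R = (loaded − blank)/(empty − blank) at each dilution. Good linearity is no reassurance, because drug and dye stay together in diluted droplets.

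4. Adopt a dye whose R is 1 within independent batch variation, probably DiR. If you keep DiD, convert each group with its own formulation's curve.

5. Hold aliquots at 37 °C for 72 hours and read them alongside refrigerated aliquots on the same day. Percent loss is 100 × (1 − warmed/refrigerated). Both dyes can fade. Medium-chain triglyceride in place of olive oil lessens DiR's fading without stopping it, but that change requires a new paired comparison.

6. Check for settling by comparing top-layer droplet size and fluorine NMR signal before and after resuspension.

Only then calculate inhibition as 100 × (1 − loaded uptake/empty uptake), using calibrated amounts per cell. Brightness ratios measured in water may not hold inside macrophages, so use your NMR time to measure fluorine in the cell pellets. That gives an estimate of uptake that does not depend on the dye.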